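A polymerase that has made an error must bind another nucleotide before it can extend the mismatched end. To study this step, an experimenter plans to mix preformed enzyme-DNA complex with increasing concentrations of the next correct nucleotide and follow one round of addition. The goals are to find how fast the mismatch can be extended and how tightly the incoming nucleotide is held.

The rates answer the first question, but the second requires a binding measurement. A clean hyperbola and fast release normally support equating the rate midpoint with the net Kd, the overall dissociation constant including conformational changes. Yet fluorescently labelled, exonuclease-deficient T7 DNA polymerase meets both conditions when adding correct dTTP after a T:T mismatch, and its midpoint is over tenfold above the net Kd on a dideoxy primer. The altered primer probably contributes about threefold, leaving four- to fivefold unexplained. Allow for a similar gap with other enzymes, other mismatches and misincorporation, where it has not been ruled out.

1. Fit the rates to kobs = kmax[N]/(Km + [N]), and call the midpoint Km.

2. Find a fluorescent signal for binding. With the T7 enzyme, most incorrect nucleotides are reported to give nothing usable.

3. Prepare a dideoxy version of the substrate to prevent extension. Nonhydrolyzable dTpNpp is said to be a poor substitute with T7.

4. Match the label, buffer, free Mg2+ and temperature between assays, since differences could create a gap of their own. For T7, 100 nM enzyme, 2 µM thioredoxin, 150 nM DNA and 12.5 mM Mg2+ suit both titration and stopped-flow.

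5. Titrate at equilibrium, beginning at least fiftyfold below Km. Correct for inner filtering and continue to a plateau in the corrected signal.

6. Compare the midpoints, which is the decisive step. If they agree within about twofold, Km approximates the net Kd. If not, neither can be presumed to describe binding with a normal primer.

7. Pursue a disagreement by stopped-flow fluorescence with the normal primer, using 0.05 to 3 mM Mg-dTTP for T7. First compare release with extension, because slow release alone can separate Km from Kd. Then fit fluorescence and product formation together, adding steps only when simpler models fail.

In the final table, list any ground-state or net Kd separately, with its primer and the model it depends on. Where binding could not be measured, enter Km and leave affinity blank.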